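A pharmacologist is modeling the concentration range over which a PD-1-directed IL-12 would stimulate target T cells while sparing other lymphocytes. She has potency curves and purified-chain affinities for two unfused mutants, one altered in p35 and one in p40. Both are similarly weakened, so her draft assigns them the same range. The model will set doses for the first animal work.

The range depends on how each potency loss arises. In a simplified model at low occupancy, captured cytokine is proportional to C/K, where C is concentration and K is the dissociation constant for capture. If a fraction p then recruits the second chain, signal is proportional to pC/K.

Raising K a hundredfold and lowering p a hundredfold therefore look alike in a potency assay. An antibody, however, chiefly supplies capture. It can compensate for high K, whereas a mutant with low p is already tethered and may gain almost no selective range.

To distinguish them, titrate both tagged mutants and wild type, without anti-PD-1, on cells bearing both chains. Read binding by flow cytometry and subtract receptor-negative background. Purified-chain affinity cannot substitute, because the other chain may preserve attachment. Favor a mutant that binds cells poorly but signals at high doses, more likely the p40 one.

This mechanism is inferred from few designs, so measure the model's input directly: R = EC50(irrelevant-antibody fusion) / EC50(targeted fusion) on PD-1-positive cells. Confirm that R approaches one without PD-1 before setting doses.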